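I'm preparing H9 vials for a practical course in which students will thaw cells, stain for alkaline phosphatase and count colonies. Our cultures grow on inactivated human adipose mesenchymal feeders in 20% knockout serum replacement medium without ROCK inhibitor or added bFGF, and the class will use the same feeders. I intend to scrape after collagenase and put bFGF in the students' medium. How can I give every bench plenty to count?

Freeze the class stock as Accutase single cells. Although clumps are traditionally considered safer, H9 grown your way yields more colonies from frozen single cells than from scraped collagenase pieces. Follow the supplier's dissociation protocol and fill each vial from one well, checking markers and karyotype beforehand and after a trial thaw.

The bFGF you planned as a boost would leave the students with fewer colonies from those cells. Have them thaw onto the adipose feeders and use your ordinary medium, with no bFGF added, for the entire 12 days.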